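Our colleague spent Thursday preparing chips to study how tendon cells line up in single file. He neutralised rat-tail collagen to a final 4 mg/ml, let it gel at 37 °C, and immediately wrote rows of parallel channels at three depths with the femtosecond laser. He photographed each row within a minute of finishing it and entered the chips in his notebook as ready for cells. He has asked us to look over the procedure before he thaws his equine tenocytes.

He should leave the cells frozen for now, because he wrote into the collagen too soon. The laser makes a lumen by driving a bubble through the gel, and just-set collagen closes behind the collapsing bubble, probably because its network is incompletely crosslinked. Bubbles survive from tens of seconds to two hours, so his photographs cannot show that any channel lasted. He can reimage Thursday's chips, but should expect to remake them as follows.

1. Prepare the glass and PDMS with aminosilane and then glutaraldehyde to keep the collagen from peeling away.

2. Cast and warm the collagen as before, including a spare chip. Keep everything hydrated for about 24 hours before writing. This is the change that matters most.

3. Calibrate on the day-old spare. Reasonable starting conditions are 800 nm, 1.2–1.4 W and a 40×, 0.8 NA water objective. Dose is proportional to power divided by scan speed. Cavitation may begin around 2 × 10⁵ J/cm², but he must locate his own threshold. Each of his three layers needs its own setting, since horizontal channels narrow over depths of 50–200 µm.

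4. Write channels near 8 µm wide and adjust for tenocytes. Tighter ones discourage entry, while 12 µm ones connect more readily but let several cells in together.

5. Wait out the bubbles, then measure cross-sections by confocal reflectance.

6. Perfuse fluorescent beads of roughly 0.5 µm. If they do not pass, confirm the gel's age at writing before suspecting clogs or increasing pressure.

7. Seed only after that test, because cells would block the beads.

The evidence for a day's wait is qualitative and applies to the collagen type and concentration he uses. Should he want a faster turnaround, another matrix or much wider channels, he should write matching channels at several gel ages and take the earliest that reliably passes beads once free of gas.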